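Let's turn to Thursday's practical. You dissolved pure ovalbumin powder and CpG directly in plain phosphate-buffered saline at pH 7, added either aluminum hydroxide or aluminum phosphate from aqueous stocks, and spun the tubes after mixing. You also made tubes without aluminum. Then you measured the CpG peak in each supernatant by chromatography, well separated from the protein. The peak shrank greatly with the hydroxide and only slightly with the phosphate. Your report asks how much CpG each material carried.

Those peaks shrink because whatever sticks to the particles rides down into the pellet, and you inject only what stays behind. Before calling the missing material bound, ask whether it had another way down.

It might have, had your protein come in the detergent LDAO. At 0.05%, LDAO can pull free CpG out of solution, probably by precipitating it, even in pH 7 saline that looks perfectly clear. I would then suspect the detergent first for that small drop with negatively charged aluminum phosphate, and I'd distrust your no-aluminum tube too. Experience differs from lab to lab, so if you meet that case, spin CpG with and without LDAO, with no aluminum, and compare what you recover.

But what did you use? You used pure powder in plain buffer, so no detergent ever entered the tube. Go right ahead. Divide each sample's peak area by the no-aluminum area and subtract the result from one. Report that as your bound fraction, along with the spread of your replicates.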